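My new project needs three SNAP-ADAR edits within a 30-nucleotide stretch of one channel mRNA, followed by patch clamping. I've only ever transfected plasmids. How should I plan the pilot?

I'd first try three standard guides of about 22 nucleotides, one per site. Validate each alone, then transfect them in one mix. They will overlap, but short guides seem to bind briefly and leave while the edit stays, so they needn't compete. This is less certain for three guides than for two, so compare the mix with each guide alone, topped up to the same total dose with a nonoverlapping benzylguanine guide. In each guide, put a C opposite the target, leave that triplet unmodified, and protect bystander adenosines with 2'-O-methyl groups opposite them. Targets following a G edit poorly.

The guides are synthetic, benzylguanine-modified oligos, so they can't come from a plasmid, but they transfect like siRNA. Use inducible SNAP-ADAR1Q 293 cells if available. Transfect the channel with GFP and add dox, then the next day reverse transfect 1, 2.5 or 5 pmol of total guide per 96-well with about 0.3 µL RNAiMAX. Include no-guide and proven-guide controls.

After 24 to 48 hours, Sanger sequence RT-PCR products from DNase-treated RNA, with a no-RT control to catch plasmid carryover. Check the best condition by amplicon sequencing, since three independent 60% edits give only 22% triple-edited transcripts. If editing drops only with overlapping partners, try sequential delivery, two nonoverlapping guides or an experimental longer guide covering all three sites.

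Meanwhile, patch wild-type and triple-mutant plasmids to learn what complete editing would look like. If you only need the mutations' effects, those may be enough. Otherwise, record edited cells at 48 to 72 hours so that existing channels can turn over, using a fluorescent tracer oligo to pick transfected cells.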